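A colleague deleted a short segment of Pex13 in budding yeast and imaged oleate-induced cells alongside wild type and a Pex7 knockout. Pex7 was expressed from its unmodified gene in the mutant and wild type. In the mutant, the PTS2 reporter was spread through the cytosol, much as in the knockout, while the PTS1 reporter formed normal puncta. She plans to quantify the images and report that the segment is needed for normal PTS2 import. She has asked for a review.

Her plan is sound. Imaging at native expression can mislead when a mutant looks normal, because surplus Pex7 and new synthesis may keep cargo moving despite a fault. That situation calls for lowering Pex7 to a level that wild type tolerates and retesting. Here, however, the PTS2 reporter is already cytosolic with the usual Pex7 gene in place. Spare carrier is not concealing this defect, so depletion is unnecessary. She should finish the analysis in the ordinary way.

1. Use independent isolates of the mutant, grown and induced alongside both controls. This guards against an unrelated change in one clone or a poorly induced culture.

2. Image every strain with the same settings and avoid saturated pixels, which would understate the brightness of the puncta.

3. Outline peroxisomes in the PTS1 channel. Finding them through the PTS2 signal would exclude the very organelles that failed to import it.

4. Subtract background, then divide mean peroxisomal fluorescence by mean cytosolic fluorescence for each reporter in each cell. Summarize the ratios by independent culture.

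5. Compare the mutant's PTS2 ratio with those of wild type and the knockout, which represent normal and absent import. Confirm that its PTS1 ratio matches wild type, because a fall in both ratios would suggest a general peroxisome defect.

6. Check by immunoblot that the altered Pex13 is present at its usual level, and confirm that restoring the intact gene restores import. These routine controls tie the phenotype to the missing segment.

If the measurements and controls agree with the images, she can report that the segment is required for normal PTS2 import at native Pex7 expression. She should leave the affected step open, since cytosolic cargo could reflect either weak entry of the carrier or its failure to return. Her present claim does not depend on settling that question.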